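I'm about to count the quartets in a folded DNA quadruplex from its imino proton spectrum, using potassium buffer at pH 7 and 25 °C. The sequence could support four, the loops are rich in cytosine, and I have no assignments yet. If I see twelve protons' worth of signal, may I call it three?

First take that folded sample stepwise to pH 4, without reannealing. In one bromoguanine-containing DNA, neutral pH hides a cytosine-capped quartet's iminos, and your loops could make a similar cap. If the spectra don't change, call it three. If new aromatic peaks suggest refolding, don't transfer the acidic count. If the same fold keeps its share and gains imino area, verify with NOEs that the extra protons are in a quartet. Then count at peak intensity, dividing that conformer's Hoogsteen imino area by four times the area of one proton.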